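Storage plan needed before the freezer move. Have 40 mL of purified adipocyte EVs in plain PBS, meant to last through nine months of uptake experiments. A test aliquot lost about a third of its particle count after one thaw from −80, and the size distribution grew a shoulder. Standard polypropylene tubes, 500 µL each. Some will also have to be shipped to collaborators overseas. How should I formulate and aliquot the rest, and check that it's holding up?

I would move the stock into PBS with 25 mM HEPES, 25 mM trehalose and 0.2% human serum albumin, then freeze single-use aliquots at −80 °C. Your loss and shoulder suggest aggregation and tube adsorption, both common in plain PBS. Add the supplements from a sterile-filtered 10× stock. If albumin would interfere with your assays, use trehalose and HEPES alone, and either way reserve some unsupplemented EVs for protein measurements.

Use low-protein-binding screw-cap tubes holding one experiment's worth, typically 100 to 200 µL. Snap-freeze, thaw briefly at 37 °C, then keep on ice and never refreeze. If the stock is already frozen, leave it and add supplements at thawing, since reformulating costs another cycle.

Otherwise, hold it at 4 °C for a day or two while you compare triplicate frozen aliquots with unfrozen material. Aim for at least 80% recovery, no shoulder and similar uptake. Include a buffer blank, because albumin contributes particles, and use that buffer as your vehicle control. Recheck counts, size and uptake at 1, 3, 6 and 9 months with fixed settings.

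Move and ship on dry ice, with tubes sealed in gas-barrier bags to limit CO2 acidification. For overseas shipments, pack for five days, use a courier that replenishes the ice and arrange import paperwork first. Split your stock between two freezers if possible.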